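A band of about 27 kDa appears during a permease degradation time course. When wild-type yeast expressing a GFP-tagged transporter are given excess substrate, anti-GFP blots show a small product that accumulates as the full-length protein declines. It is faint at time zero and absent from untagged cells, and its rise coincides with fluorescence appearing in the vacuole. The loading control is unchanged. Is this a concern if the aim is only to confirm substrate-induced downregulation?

No, this is the expected result, and it supports your conclusion. The 27 kDa band is almost certainly free GFP. When the tagged permease reaches the vacuole, the transporter portion is degraded, while the tightly folded GFP resists the proteases and accumulates. Its absence from untagged cells and its rise alongside vacuolar fluorescence both fit, and the faint band at time zero reflects normal basal turnover.

For the figure, show both bands on the same blot with the microscopy beside it. Quantify the full-length band against the loading control, using unsaturated exposures from about three independent experiments, and plot it as a percentage of time zero. Free GFP is useful supporting evidence of vacuolar delivery, but its gain need not match the loss of full-length protein, because the two transfer with different efficiencies.

No further controls are needed to confirm downregulation, although a parallel culture without added substrate is worth including in a repeat if you have not run one. A pep4 deletion or an endocytosis mutant would only matter if you later wanted to establish the mechanism.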